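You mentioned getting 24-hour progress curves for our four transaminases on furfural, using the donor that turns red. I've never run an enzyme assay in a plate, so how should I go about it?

Use a clear plate sealed with clear adhesive PCR film and shaken upside down, so the red precipitate collects on the adhesive as a transparent, measurable layer.

Start with 200 µL reactions containing 10 mM 2-(4-nitrophenyl)ethylamine, 1 mM fresh furfural (the top of the quantitative range) and 0.1 mM PLP in 50 mM HEPES, pH 7.5. First try a few enzyme dilutions, checking for leaks, and choose one that colors gradually over several hours.

Run triplicates, plus controls without enzyme and without furfural. Add enzyme last, seal tightly because furfural evaporates, and shake inverted at 30 °C and 600 rpm.

At 0, 0.5, 1, 2, 4, 8 and 24 hours, read upright through the film at 440 nm, averaging nine positions per well, then invert again. Never replace the film, which holds your signal.

Convert blank-corrected absorbance to product using 0.1 to 1 mM pyruvate standards reacted to completion the same way, and plot against time. Furfural may give a different color response, so confirm final conversions by HPLC.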